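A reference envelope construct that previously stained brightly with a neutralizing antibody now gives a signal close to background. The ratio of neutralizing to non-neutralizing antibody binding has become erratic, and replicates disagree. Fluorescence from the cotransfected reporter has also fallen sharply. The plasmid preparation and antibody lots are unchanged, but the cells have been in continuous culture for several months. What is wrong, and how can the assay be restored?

The cells have most likely lost transfectability after months in culture. The reporter falling too points to poor delivery, and ratios become erratic when both signals approach background.

1. Thaw an early-passage vial and allow two or three passages for recovery.
2. Test for mycoplasma, which can cause the same decline, and discard positive cultures.
3. Transfect old and fresh cells side by side at 70 to 80% confluence with the reference and reporter. Recovery in the fresh cells alone confirms the cause.
4. If both remain dim, replace the transfection reagent, make complexes in serum-free medium and check the cytometer with beads.

Once the signal returns, bank cells and replace cultures every six to eight weeks. Calculate ratios on live, reporter-positive cells, and repeat any runs in which the reference failed.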